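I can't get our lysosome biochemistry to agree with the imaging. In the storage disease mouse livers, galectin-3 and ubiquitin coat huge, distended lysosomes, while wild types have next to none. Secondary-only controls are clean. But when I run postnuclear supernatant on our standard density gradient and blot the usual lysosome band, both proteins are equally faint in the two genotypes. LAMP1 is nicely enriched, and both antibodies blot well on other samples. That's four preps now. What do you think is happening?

My best bet is that the coated lysosomes never reach the band you collect. Huge lysosomes can pellet with the nuclei, and stored material can shift their density, often upward in the gradient if it is lipid. Your LAMP1 enrichment would then reflect the remaining, relatively normal lysosomes.

They may also rupture during homogenization, since galectin-3 marks membranes that are already damaged. Less likely, the coat comes off during the prep, as galectin-3 dissociates and deubiquitinases remove ubiquitin.

To distinguish these, run one prep per genotype and keep everything: homogenate, nuclear pellet, postnuclear supernatant and every gradient fraction, including any floating layer and pellet. Add fresh 10 to 20 mM N-ethylmaleimide to the buffer. Blot equal proportions, rather than equal protein, for LAMP1, cathepsin D, galectin-3 and ubiquitin. Also stain a smear of the nuclear pellet for LAMP1 and galectin-3, which could give you the answer that day.

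If the coated structures are in that pellet, reduce the first spin to about 200 g or filter through mesh instead. If they band elsewhere, collect there or widen the gradient. Excess soluble cathepsin D in mutants suggests rupture, so use a few strokes of a loose pestle. If N-ethylmaleimide alone restores ubiquitin to the usual band, you were losing the coat.

Bear in mind that activated macrophages make abundant galectin-3, so an increase in the homogenate doesn't establish lysosomal damage. Costain sections for F4/80 too, because if the coated lysosomes are mainly in Kupffer cells, hepatocyte lysosomes will dilute them in any whole liver prep.

If they won't survive isolation, quantify the imaging per animal, supported by a LAMP1 and galectin-3 proximity ligation assay.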